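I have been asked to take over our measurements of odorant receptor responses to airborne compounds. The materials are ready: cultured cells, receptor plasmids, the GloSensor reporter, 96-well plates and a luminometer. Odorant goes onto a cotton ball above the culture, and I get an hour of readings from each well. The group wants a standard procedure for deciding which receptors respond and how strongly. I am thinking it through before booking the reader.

Each reading comes at the end of a chain. Odorant evaporates, dissolves in the medium and reaches a receptor, then the cell makes cAMP, and the reporter uses substrate to make light. The medium is therefore a barrier, but it is also the cells' protection and their substrate supply.

If I considered only the barrier, I would drain the wells to 20 µL, and I would probably sacrifice something like two thirds of my response. I can't say whether drying, osmotic stress or substrate loss would be to blame.

My procedure will specify 50 µL everywhere, and I'll be fussy about it, because uneven wells would distort my receptor rankings.

That figure hasn't been widely validated, so I want a volume series, spaced by 10 µL and repeated independently three times. I'll include larger volumes if they clear the cotton. I'll compare peaks after subtracting equal-volume blanks, since fold changes flatter dim wells. I'll also put forskolin straight into parallel wells at one final concentration. If that signal sags in shallow wells too, I should suspect the cells or reporter.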